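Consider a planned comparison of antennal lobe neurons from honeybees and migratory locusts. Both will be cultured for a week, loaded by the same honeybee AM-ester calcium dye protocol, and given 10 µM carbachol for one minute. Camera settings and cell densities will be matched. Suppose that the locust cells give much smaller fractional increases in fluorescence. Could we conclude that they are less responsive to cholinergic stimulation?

The design assumes that treating two kinds of cell alike puts a reporter in the same place in both. Yet location depends on each cell's transport machinery and condition, and a misplaced reporter gives a false account of the biology. In isolated leaf cells kept dark, a tagged protein bound for the chloroplast's internal membranes can linger in the surrounding fluid, probably because insertion needs a light-driven proton gradient. An observer would assign it the wrong home.

Here the reporter belongs in the cytosol, from which cultured locust neurons rapidly remove several common AM dyes. Expelled dye gives no signal, while dye trapped in organelles adds fluorescence that ignores cytosolic calcium. Both lead to underestimated responses, so a difference in dye handling could pass for a difference in receptors.

The conclusion must wait for an indicator validated in both species. Try Cal-520 AM first, loading the locust cells with 8 µM in HEPES-buffered L15 for 90 minutes at 30 °C. In each species, confirm diffuse, stable fluorescence and a strong response to 5 µM calcimycin, an ionophore that raises calcium independently of receptors. Then finish every recording with calcimycin, and express each carbachol response as a percentage of that cell's ionophore peak.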